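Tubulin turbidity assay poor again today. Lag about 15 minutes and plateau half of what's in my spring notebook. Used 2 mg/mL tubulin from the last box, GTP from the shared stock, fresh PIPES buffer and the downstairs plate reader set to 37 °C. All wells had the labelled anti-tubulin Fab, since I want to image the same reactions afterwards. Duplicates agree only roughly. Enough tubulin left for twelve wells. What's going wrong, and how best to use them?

My best bet is too little active tubulin. At 2 mg/mL assembly is marginal, especially without glycerol, so modest storage losses lengthen the lag and cut the plateau. The Fab is next, and comes first if the spring runs lacked it. Cool wells and old GTP follow.

Thaw the tubulin quickly, spin it cold and measure the supernatant concentration. Check the buffer against the spring recipe, typically 80 mM PIPES pH 6.9, 2 mM MgCl2 and 0.5 mM EGTA, including any glycerol. Make fresh GTP for 1 mM final.

Run six wells first, as duplicates:

- Tubulin at 2 mg/mL without Fab gives the baseline. Recovery here alone implicates the Fab.
- The same with Fab tests it directly. If both pairs recover, blame the GTP, buffer or handling.
- Tubulin without Fab but with 10 µM taxol tests competence. Poor assembly here means replacing the tubulin.

Prewarm the plate, verify the reader's temperature, use central wells and avoid bubbles, which also spoil duplicates. Read at 340 nm every 30 seconds for an hour.

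Spend the other six on the real experiment. If only taxol worked, use 10% glycerol or fewer wells at 3 mg/mL. If the Fab inhibits, add it after assembly to taxol-stabilised samples, keeping them warm for imaging.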